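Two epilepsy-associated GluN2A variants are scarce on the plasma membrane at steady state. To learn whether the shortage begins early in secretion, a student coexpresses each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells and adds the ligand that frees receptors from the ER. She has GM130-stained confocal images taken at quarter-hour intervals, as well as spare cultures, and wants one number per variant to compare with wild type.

The partner subunit is GluN2A, which determines where exported receptors can be counted. Golgi content equals what has entered minus what has left, or roughly flux multiplied by residence time. Brief residence, a small exported fraction or an unproven bypass would each leave little to see. Indeed, wild-type GluN1/GluN2A can give a level GM130 trace while reaching the membrane within an hour. A retained variant would give the same trace.

The number must therefore come from the surface, where receptors build up. Release with 1 µM ligand for 60 minutes, fix for seven minutes in 4% paraformaldehyde, label unpermeabilized cells with anti-mNeonGreen and a spectrally separate secondary, and refix.

Because staining scales with expression, calculate S = (surface stain − background) / native mNeonGreen for each whole cell. Normalize to released wild type. Include untreated cells and model log S by variant and ligand, using at least 50 cells per condition across transfections.

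Golgi findings vary between laboratories, so check your wild-type trace beside GluN1/GluN3A, which should show enrichment at 30 minutes.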